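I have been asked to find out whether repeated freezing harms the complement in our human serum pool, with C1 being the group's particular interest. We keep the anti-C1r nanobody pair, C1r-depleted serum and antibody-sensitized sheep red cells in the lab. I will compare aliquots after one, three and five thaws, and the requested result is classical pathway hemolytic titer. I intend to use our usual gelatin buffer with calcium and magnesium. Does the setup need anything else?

Serum and C1r together remind me of the nanobody ELISA. That pair detects C1r in serum only with EDTA, even though each member binds purified C1r/C1s well in calcium. I suspect that whole C1 keeps the pair from reaching its target. If I were using that ELISA to detect C1r protein, I would dilute serum 1:100 with 5 mM EDTA.

My readout, however, is hemolysis. It needs intact C1, and C1 needs calcium. EDTA would dismantle the complex and also remove the magnesium needed later in the pathway, making even a good aliquot look inactive. The routine assay is the right one, so I will set it up as follows.

1. I will take replicate aliquots through their assigned cycles, schedule the final thaws together, and hold them on ice so that bench time is comparable.

2. I will wash the sensitized cells and resuspend them at our standard density in the calcium- and magnesium-containing buffer.

3. I will serially dilute each aliquot in that buffer, covering a range that brackets half-maximal lysis, and add equal volumes of cells.

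4. I will include cells in buffer for spontaneous lysis and cells in water for complete lysis. C1r-depleted serum will check that lysis depends on the classical pathway.

5. I will incubate everything at 37 °C for the same time, chill the plate, pellet the remaining cells and read the hemoglobin absorbance of the supernatants.

6. I will calculate fractional lysis as (sample − spontaneous) / (complete − spontaneous), after correcting for serum color. The reciprocal of the dilution giving 50% lysis is the titer.

7. I will express the titers after three and five thaws relative to the titer after one, reporting them as activity of the whole pathway.

The buffer needs no change. I am going ahead with calcium and magnesium present and no EDTA in the sample diluent.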